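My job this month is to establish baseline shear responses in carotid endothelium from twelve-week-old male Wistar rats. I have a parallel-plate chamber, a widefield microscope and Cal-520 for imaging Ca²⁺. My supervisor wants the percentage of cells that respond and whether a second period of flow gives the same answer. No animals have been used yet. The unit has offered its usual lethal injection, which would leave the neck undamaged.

I should ask for rising CO₂ at our approved fill rate, with femoral exsanguination to confirm death. That protects the neck too. The injection is probably pentobarbital, and the Pentoject formulation can leave almost no cells responding to flow, even after loading and washing. I would miss that with my normal health check, since roughly nine cells in ten would still respond to acetylcholine.

What if the unit insists? Euthatal seems to preserve the response, but the evidence is slim and nobody has proved that excipients explain why. I would compare flow responses after their exact product and after CO₂ in a few rats, logging brand, manufacturer, batch and excipients. A new product would mean a new comparison.

At the rig, I need fresh saline containing 5 mM glucose and 2 mM pyruvate. I'll apply 2–2.5 dyn/cm² without agonist and repeat after 20 minutes, expecting nearly the whole field both times. Then I'll score 100 nM acetylcholine. Failure of both suggests damage or poor loading. Failure of flow alone sends me to the perfusion line and the euthanasia record.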